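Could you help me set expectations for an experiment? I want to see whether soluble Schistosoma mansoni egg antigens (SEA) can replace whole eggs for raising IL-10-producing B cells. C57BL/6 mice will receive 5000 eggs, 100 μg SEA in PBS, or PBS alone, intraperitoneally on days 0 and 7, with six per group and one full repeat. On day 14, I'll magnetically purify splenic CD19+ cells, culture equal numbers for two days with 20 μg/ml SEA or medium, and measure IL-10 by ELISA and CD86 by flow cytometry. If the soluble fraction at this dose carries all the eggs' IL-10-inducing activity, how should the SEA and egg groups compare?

Your only negative control is PBS, with no irrelevant protein, so it is worth asking whether 100 μg of any foreign protein would raise B cell IL-10. For that to mislead you, an ordinary protein would have to rival whole eggs as a stimulus. Clean soluble protein without adjuvant is weakly immunogenic, and the rare B cells that recognise it are unlikely to shift IL-10 or CD86 across the bulk CD19+ population. Your cultures are also restimulated with SEA in every group, so the cells from PBS mice already show what first contact with the extract does. Most importantly, you are asking whether SEA can replace eggs, and that direct comparison holds whichever components are responsible. The design is sufficient for it.

If this dose carries all the activity, the SEA and egg groups should secrete similar amounts of IL-10 after restimulation, both clearly above the PBS group. Medium-only cultures should give much less, with any spontaneous increase being similar in the two treated groups. I would expect CD86 to rise in both as well, although it reports general activation and need not match as closely as IL-10.

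Treat each mouse as a replicate, include experiment as a block, and report the SEA-to-egg ratio for IL-10 with its confidence interval. A ratio near one, with both groups above PBS in both runs, is the result to expect and would support using SEA in place of eggs.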